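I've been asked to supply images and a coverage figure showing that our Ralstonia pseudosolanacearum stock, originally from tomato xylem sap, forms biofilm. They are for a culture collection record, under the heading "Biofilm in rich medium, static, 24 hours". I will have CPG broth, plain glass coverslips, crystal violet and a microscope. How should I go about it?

A hasty write-up could claim too much, by letting a broth result stand for behavior in sap. The two can differ sharply. In still tomato sap, this species can leave only microcolonies on bare glass, and someone could wrongly call it a non-former. If I were facing a weak result in sap, I'd compare plain glass with glass coated in carboxymethyl cellulose–dopamine before believing it.

But the record asks about rich medium. Sap is only where the stock came from, and none will go into the assay. Thick biofilm forms in rich medium without any coating. Coating does help there too, but a week of preparation would add nothing to the answer I need. Plain coverslips are adequate, and my steps are these.

1. I'll place sterile coverslips in wells and add culture adjusted to OD600 0.1 in CPG.
2. I'll set up more coverslips in uninoculated CPG and handle them identically, so that residue from the medium or dye isn't counted as biofilm.
3. I'll leave everything unshaken at 28°C for 24 hours, then read the culture density to confirm growth.
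4. I'll take off the liquid, stain with 1% crystal violet for 25 minutes, and wash three times.
5. I'll photograph at least ten fields per condition, spread over the glass, with the same illumination and threshold throughout.
6. For each field, I'll divide stained area by total area. Then I'll subtract the mean for the uninoculated coverslips from the mean for the cultures, and pick images typical of that value.

The entry will state the medium, surface, temperature and time, so that readers know exactly what the figure describes. I'll run the ordinary assay on bare glass and report what it gives.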